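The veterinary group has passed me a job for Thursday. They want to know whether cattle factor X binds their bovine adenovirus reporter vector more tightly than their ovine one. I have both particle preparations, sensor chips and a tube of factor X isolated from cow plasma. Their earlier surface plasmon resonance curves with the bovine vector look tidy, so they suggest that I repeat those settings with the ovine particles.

The words "from cow plasma" matter here, because traces of active factor Xa may have come along. Xa upsets measurements with only certain adenovirus types, so tidy bovine curves cannot clear this tube for the ovine vector.

I will block it irreversibly with 125 µM GGACK, allow half an hour on ice, and dialyze away the excess into calcium-containing buffer. Then I will measure both vectors with that material. The evidence is only a bench observation, and I don't know whether either type is susceptible. Running treated against mock-treated protein on unused surfaces would tell me.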